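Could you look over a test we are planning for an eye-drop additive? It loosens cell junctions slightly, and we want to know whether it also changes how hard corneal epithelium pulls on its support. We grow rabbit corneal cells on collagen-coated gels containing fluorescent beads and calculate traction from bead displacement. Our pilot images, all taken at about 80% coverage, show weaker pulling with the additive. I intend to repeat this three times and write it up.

Add fully closed sheets first. Control traction can fall nearly threefold as an epithelium closes, so treated cells that stay level can look weaker at 80% and stronger at 100%. Evidence for this is narrow, so test your corneal cells directly.

In each repeat, run vehicle and additive at both coverages, varying seeding while keeping culture time and exposure equal. Calculate E = ln(treated traction / control traction) at each coverage, then E_closed − E_80 with a confidence interval across repeats. Plot absolute traction against coverage to see which group changes.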